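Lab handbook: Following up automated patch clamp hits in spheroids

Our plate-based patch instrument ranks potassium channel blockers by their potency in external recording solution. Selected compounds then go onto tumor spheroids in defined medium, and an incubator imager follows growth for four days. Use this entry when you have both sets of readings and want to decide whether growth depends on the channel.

These readings come from different liquids, and even serum-free medium can weaken blockers within minutes. Unchanged growth may therefore reflect underdosing.

1. Incubate a dose series in medium for 15 minutes, and with spheroids for four days, to capture early and late losses.
2. Patch with those samples, saline doses and drug-free medium, because evidence is too sparse to predict losses. Calculate percentage block as 100 × (1 − treated current / untreated current).
3. Include a dose that still blocks strongly on day four, since unchanged growth is otherwise inconclusive.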